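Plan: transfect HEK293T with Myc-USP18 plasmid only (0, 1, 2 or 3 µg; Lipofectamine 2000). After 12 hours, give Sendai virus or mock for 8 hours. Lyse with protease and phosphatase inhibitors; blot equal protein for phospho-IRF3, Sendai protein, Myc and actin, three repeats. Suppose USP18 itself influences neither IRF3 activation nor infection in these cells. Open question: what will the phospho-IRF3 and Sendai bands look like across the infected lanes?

Phospho-IRF3 reports TBK1 and IKKε activity from any upstream trigger, while the Sendai bands reflect how much virus entered and expressed its proteins. Since you aren't topping up with empty vector, total DNA rises with USP18, so it is worth asking whether DNA alone could move either readout.

In cells with intact DNA sensing, plasmid could activate IRF3 and induce enough interferon in 12 hours to restrict infection. HEK293T cells, however, have essentially no functional cGAS-STING pathway, and they respond poorly through TLR9. RNA polymerase III can convert AT-rich DNA into RIG-I ligands, but ordinary expression plasmids are weak triggers of that route. To create a visible trend, the plasmid would have to rival the strong RIG-I stimulus from Sendai or establish an antiviral state beforehand, and neither is likely. Your mock lanes would reveal appreciable ongoing IRF3 activation.

The other possibility is that more lipid complex and heavier expression stress the cells enough to reduce infection or signalling. Assuming six-well or larger cultures, up to 3 µg is a routine load for this line, and the whole experiment lasts only 20 hours. Equal protein loading also compensates for modest cell loss. It would probably take evident rounding or detachment to shift these bands substantially, which would be more of a concern in much smaller wells.

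I would expect phospho-IRF3 to be clearly induced and about equally strong in all four infected lanes, with Sendai protein also roughly constant. Myc should rise with plasmid dose and actin should stay even. Mock lanes should show no Sendai protein and little or no phospho-IRF3. Bringing each transfection to 3 µg with empty vector would be tidy, but I wouldn't expect its omission to create a false dose response in these cells.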